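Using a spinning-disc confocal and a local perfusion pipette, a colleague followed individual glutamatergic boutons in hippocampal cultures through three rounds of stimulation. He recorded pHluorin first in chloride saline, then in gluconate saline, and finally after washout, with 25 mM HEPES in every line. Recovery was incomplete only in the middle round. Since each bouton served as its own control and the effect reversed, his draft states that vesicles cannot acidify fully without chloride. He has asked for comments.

Add a methanesulfonate line and repeat all three anions at both 5 and 25 mM HEPES before keeping that sentence. Pairing and washout address bouton variability and drift, but removing chloride also makes the endpoint sensitive to trapped buffer. That sensitivity would reverse on washout too, and using the same HEPES throughout cannot expose it. Either lowering HEPES or choosing non-buffering methanesulfonate can permit complete recovery while chloride is still low.

He should keep exposures brief and use a luminal VGAT antibody to exclude inhibitory boutons. Each round needs its own normalisation, from baseline to the last stimulus, followed by an exponential fit with an unconstrained plateau.

His pipette can also separate acidification from endocytosis. He should deliver MES saline at pH 5.25 directly after stimulation, acquire at roughly 5 Hz, and fit the fading of the unquenched signal, checking background and exchange without stimulation.

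If only slowing persists across the low-chloride solutions, the draft should say that chloride accelerates acidification. Support for this expectation is slim, which makes his own controls decisive.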